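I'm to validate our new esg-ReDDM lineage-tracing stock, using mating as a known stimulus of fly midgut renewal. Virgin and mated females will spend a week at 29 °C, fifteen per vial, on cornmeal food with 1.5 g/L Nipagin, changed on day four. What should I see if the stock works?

My stimulus changes the housing as well as the animal. Whenever that happens, identical starting conditions can drift apart, and the control may acquire a stimulus of its own.

Only the mated vials will contain larvae. Their churning probably restrains surface microbes, whereas virgin food lies undisturbed. Microbial stress makes gut stem cells divide, so although I'd hope for few new enterocytes in virgins and many after mating, I could get plenty in both. I might then discard a good stock as unresponsive.

Virgin vials can turn slimy despite standard preservative, hiding the mating effect. I'll therefore pilot some virgins first and look daily for a glossy film. If it appears, both groups get Nipagin at 3 g/L with matched solvent, and fresh food every two days. That dose is a rule of thumb, so I'll check survival and laying too. I won't fail the stock unless the surfaces have stayed clean.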